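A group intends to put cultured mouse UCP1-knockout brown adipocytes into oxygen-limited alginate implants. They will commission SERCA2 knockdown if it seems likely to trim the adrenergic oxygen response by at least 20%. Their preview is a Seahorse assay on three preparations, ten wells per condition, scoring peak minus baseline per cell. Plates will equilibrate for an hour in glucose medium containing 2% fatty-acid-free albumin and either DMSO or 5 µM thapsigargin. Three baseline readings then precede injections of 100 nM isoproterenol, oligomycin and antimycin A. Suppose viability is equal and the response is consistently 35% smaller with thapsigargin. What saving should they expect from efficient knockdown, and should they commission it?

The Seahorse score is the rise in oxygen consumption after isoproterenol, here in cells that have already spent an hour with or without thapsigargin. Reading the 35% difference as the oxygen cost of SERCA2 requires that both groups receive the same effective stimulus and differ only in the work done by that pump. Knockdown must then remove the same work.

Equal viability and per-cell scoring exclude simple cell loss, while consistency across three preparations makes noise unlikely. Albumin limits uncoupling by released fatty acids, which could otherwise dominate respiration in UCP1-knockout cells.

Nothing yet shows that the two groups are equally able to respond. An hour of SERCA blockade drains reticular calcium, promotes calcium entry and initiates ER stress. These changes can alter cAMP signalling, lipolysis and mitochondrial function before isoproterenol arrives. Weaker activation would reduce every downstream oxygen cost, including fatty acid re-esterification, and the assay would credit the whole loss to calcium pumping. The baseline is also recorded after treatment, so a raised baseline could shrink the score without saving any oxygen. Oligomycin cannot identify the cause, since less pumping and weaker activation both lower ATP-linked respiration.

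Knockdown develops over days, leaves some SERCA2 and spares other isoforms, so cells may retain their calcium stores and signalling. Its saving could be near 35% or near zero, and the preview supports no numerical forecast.

The first thing to establish is whether the drug saves any oxygen at all. If controls rise from 100 to 200 and treated cells from 135 to 200, the score falls by 35%, yet both would draw the same oxygen in a stimulated implant. Since raised cytosolic calcium can stimulate respiration, this is a real risk, though not a certainty. Subtracting drug-only wells would remove the same 135 and repeat the error. The reference has to be taken before the drug.

The group should hold the commission, count on no saving yet, and change the order of the preview. With the same ten wells per condition and three preparations, they should take three untreated readings, inject 5 µM thapsigargin or DMSO, follow respiration for the hour, and then add 100 nM isoproterenol. If the rise from untreated baseline to peak is unchanged, the 35% gives no reason to commission. Only if that rise falls by at least 20%, and a small SERCA2 siRNA trial confirms a similar saving through a lower peak, should they proceed.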